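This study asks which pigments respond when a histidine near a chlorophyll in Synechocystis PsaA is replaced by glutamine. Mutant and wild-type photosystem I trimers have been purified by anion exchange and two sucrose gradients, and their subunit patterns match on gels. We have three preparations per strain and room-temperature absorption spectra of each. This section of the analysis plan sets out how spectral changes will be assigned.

The natural first move is to subtract wild type from mutant and assign every reproducible band. However, loose carotenoid can survive this purification unequally and imitate a mutation effect at 350–520 nm. Gels do not measure it, and replicates will agree if one strain consistently carries more.

Assignments will therefore depend on survival through a third gradient. We will dilute the samples twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside, then spin both strains together on fresh 10–30% sucrose gradients in that buffer at 240,000 × g for 12 hours. Trimers will be measured before and afterward against matched blanks, at an absorbance near 0.8 at 680 nm. Each baseline-corrected spectrum will be divided by its 550–750 nm area and multiplied by its chlorophyll count per monomer.

We will then overlay the two difference spectra. Features that retain their shape and size and exceed wild-type variation qualify as candidates. Carotenoid bands that disappear beside an unchanged red difference count as loose pigment. Since three gradients are not proven to suffice generally, partial shrinkage will prompt a fourth.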